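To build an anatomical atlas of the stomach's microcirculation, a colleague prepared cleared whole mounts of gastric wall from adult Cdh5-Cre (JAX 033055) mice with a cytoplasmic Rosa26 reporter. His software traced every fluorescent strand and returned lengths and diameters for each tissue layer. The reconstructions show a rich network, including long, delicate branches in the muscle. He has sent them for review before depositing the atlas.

An atlas released now could list nerve fibers as capillaries, inflating vessel length and lowering mean diameter. The stomach receives sensory axons from the nodose and dorsal root ganglia, where this driver recombines in nearly all neurons. Fleeting embryonic promoter activity is the likely reason, so a lack of Cdh5 in adult neurons offers no reassurance.

He should counterstain the wall for CD31 and retrace it, accepting only marker-positive tubes. A beta-III tubulin stain will help identify the rejected strands.

He should also section nodose and dorsal root ganglia, including thoracic levels, from several untreated adults. After staining for NeuN and CD31, he should score the percentage of neurons that fluoresce, using vessels to confirm detection and reporter-negative littermates to set background. Sympathetic ganglia need separate scoring, since stellate neurons are spared and a negative there cannot clear sensory neurons.

Axonal labeling is probable but unproven, and the ganglion evidence covers just one strain and allele. His own stains should decide which branches stay in the atlas.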